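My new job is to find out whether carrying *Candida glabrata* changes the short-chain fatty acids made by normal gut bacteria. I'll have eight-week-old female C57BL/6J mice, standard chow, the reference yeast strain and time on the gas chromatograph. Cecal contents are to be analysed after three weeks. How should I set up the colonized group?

I have to add an organism to the very community I'm measuring. Clearing space for it would alter that community, while leaving the residents alone means that it may never take hold.

Antibiotics would raise my yeast counts, but also disturb the bacteria making these acids, so I'd be describing a damaged microbiota. Without drugs, unnoticed loss of the yeast could have me reporting that carriage has no effect.

Plain water is worth trying first. One gavage of 10⁸ cells can give three weeks of carriage at around 10³ CFU/g in the cecum. Only one facility supports that, though, and elsewhere the yeast can be cleared within 2–6 days, with no established explanation.

I'll pilot that dose across several cages, housing saline controls separately. I'll collect stool on days 1, 3, 7, 10, 14, 17 and 21, take the cecum at the end, and include undiluted homogenates on chromogenic agar. I need a late plateau, most mice still positive, and negative controls. Failing that, I'll check viability and my detection limit. If clearance is real, we'll have to rethink the study, because ampicillin would change what we want to measure.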